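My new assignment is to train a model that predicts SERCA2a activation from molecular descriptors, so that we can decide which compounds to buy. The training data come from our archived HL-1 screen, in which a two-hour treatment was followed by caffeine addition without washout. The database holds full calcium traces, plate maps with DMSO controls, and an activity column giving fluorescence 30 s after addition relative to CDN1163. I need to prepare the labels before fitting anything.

That activity column would probably teach the model to find compounds that slow calcium clearance. A normal caffeine response halves within a few seconds, so by 30 s even a good activator may be near baseline. CDN1163 raises the peak too, but at high doses its half-decay runs to tens of seconds, leaving a large late signal. Clean activators would be labelled inactive beside it.

I will rebuild the labels from the traces. With ΔF defined as peak minus baseline, the loading label becomes 100 × ΔF / mean DMSO ΔF for that plate. A second column will hold every well's time from peak to baseline + ΔF/2, stored as a lower bound when that level is never reached.

Markedly slow wells will stay out of the loading model, because their peaks may also be inflated. I will try an unvalidated threshold of twice the DMSO time and tune it to replicate noise. CDN1163 will serve only to confirm responsive plates.

Support for this slowing is narrow, so I will first inspect our own reference traces. I will name the flag "slow clearance", since Na⁺/Ca²⁺ exchanger involvement is unproven. Purchased hits will still need microsomal ATPase confirmation.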